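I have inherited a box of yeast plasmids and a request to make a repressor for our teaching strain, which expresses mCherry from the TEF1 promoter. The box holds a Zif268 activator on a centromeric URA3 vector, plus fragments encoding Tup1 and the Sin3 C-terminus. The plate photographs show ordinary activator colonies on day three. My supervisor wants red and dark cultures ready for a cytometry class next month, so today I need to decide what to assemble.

My first thought is to swap domains, but those photographs only tell me that yeast tolerates Zif268 as an activator. Joined to either of my fragments, it can leave no pickable colonies, even with a low-copy vector and modest expression. Its short site turns up all over the genome, so it probably shuts down something essential. That mechanism is unmapped and the growth evidence is thin, but I have little reason to gamble when the same domains permit normal growth on TetR.

So I will order TetR and follow it with an SV40 nuclear localisation linker and Tup1, which represses much harder than the Sin3 fragment. The HAC1 promoter will supply enough protein. I will add four tet operators to the mCherry promoter and keep a repressor-free version of that strain as my red control.

Before promising a date, I want colonies in the teaching strain within three days, alongside an empty-vector plate. Then I will look for a mostly dark histogram that turns bright with 50 µM tetracycline.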